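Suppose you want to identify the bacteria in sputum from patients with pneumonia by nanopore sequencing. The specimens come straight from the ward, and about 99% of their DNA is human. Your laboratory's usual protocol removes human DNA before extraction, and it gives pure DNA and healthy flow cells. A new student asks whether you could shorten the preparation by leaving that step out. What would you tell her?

There is a setting in which she would be right. In a blood culture that has flagged positive, the organisms have multiplied until the DNA is typically mostly theirs, and flawless host depletion would buy only about 60% more microbial data. The MolYsis and QIAamp DNA Microbiome kits also turn such broth into impure, unsequenceable DNA in at least one laboratory. There, you start by extracting untreated broth with the QIAamp BiOstic Bacteremia kit and discarding human reads on the computer.

Now look at our sputum. Nobody has cultured it, and only one base in a hundred is microbial. At equal throughput, the most that depletion can multiply your microbial data by is one divided by the microbial fraction, which here is a hundred. Even getting down to 90% human would give you ten times as much. Software cannot do that, because it cannot give back sequencing time already spent on the patient's genome.

We also know that this protocol delivers clean DNA and leaves the pores working. So tell her that the depletion step stays.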